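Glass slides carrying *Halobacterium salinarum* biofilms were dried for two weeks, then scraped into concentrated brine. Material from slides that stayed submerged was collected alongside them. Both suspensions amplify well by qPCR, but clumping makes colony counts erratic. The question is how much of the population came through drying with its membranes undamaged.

Each PCR cycle ideally doubles the product, so retaining a fraction r of templates delays detection by −log₂r cycles. Light-activated propidium monoazide (PMA) disables templates in leaky cells. If it disables nearly all of them, the delay between dyed and undyed portions, ΔCt, gives:

Intact fraction ≈ 2^−(ΔCt − ΔCt of a live control).

Three requirements follow.

First, intact cells must stay intact. Brine weakens PMA, yet plain dilution risks lysis. Substitute sugar for some salt, using 2 M NaCl, 25 mM KCl and 15% sucrose.

Second, dye must reach dead cells' DNA, which the S-layer apparently impedes. Disaggregate it for 10 minutes with EDTA, at 20 mM for biofilms, checking that live rods become spheres. Then apply 100 µM PMA for 10 dark minutes and illuminate on ice at 470 nm for 40.

Third, the amplified stretch must contain a lesion, which favors a length near 580 bp.

Killed cells should then lag by more than 10 cycles. Dropping EDTA leaves around 6, and a short target around 3. Support is limited to a single strain, so check microscopically that dried survivors withstand the preparation.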